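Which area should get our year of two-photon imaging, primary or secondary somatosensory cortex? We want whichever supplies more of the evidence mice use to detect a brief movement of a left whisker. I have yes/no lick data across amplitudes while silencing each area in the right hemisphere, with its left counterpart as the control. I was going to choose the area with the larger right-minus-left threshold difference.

That ranking could select whichever area biases choices more. Contralateral silencing can tilt answers toward "no" and ipsilateral silencing toward "yes", widening your difference without any sensory loss.

For each area, interleave right, left, bilateral and laser-off trials, including blanks, with matched suppression per site. Fit logistic curves against amplitude. Published findings are inconsistent, so confirm that the intercept and false-alarm shifts cancel bilaterally. Then rank the areas by bilateral slope loss relative to laser-off. Both losses may be small, so name a winner only if the interval on their difference supports one.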